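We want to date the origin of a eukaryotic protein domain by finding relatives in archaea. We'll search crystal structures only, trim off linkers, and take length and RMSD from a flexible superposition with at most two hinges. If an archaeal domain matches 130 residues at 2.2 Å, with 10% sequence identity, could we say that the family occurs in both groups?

Consider what is allowed to change before the similarity is measured. A comparison that repositions pieces loses information about their overall arrangement, so things with only their building blocks in common begin to look alike.

Here the blocks are helices and hairpins, which recur throughout unrelated proteins. Even two hinges can pull a decoy's RMSD down substantially. With sequence identity offering so little support, you could assign your family an ancient origin on the strength of a chance resemblance.

Before making that claim, use the flexible alignment solely as a list of matched residues. Read those 130 Cα pairs from the unbent files, superpose them once as rigid bodies, and keep every pair in the RMSD, however badly it fits. Compare the result with known homologs and hard decoys of similar match length, scored identically. A shared fold may still need independent evidence of ancestry, but the rigid RMSD is the structural evidence to put forward.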